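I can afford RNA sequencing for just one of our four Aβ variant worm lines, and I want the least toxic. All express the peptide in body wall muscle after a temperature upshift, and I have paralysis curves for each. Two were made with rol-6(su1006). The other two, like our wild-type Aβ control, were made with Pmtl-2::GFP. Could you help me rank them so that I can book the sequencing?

Hold the booking until you have a wild-type Aβ Roller reference in the same smg-1(ts) background. Rollers paralyze later than GFP-marked worms carrying an identical construct, so ranking raw times could spend your budget on a variant with ordinary toxicity.

Rerun the variants alongside both references at least three times, using three populations and over 100 worms per genotype. Find each line's time to 50% paralysis, T50. Within each run, calculate T50(variant) minus T50(wild-type Aβ with the same marker), and shortlist by that delay. Your existing GFP comparisons remain usable. The Roller curves cannot be rescued by subtracting a standard offset, because evidence for the delay rests on few strains and its size may vary.

Next, blot the finalists about 24 hours after upshift, normalizing whole-lane Aβ to loading, to exclude weak expression. Ideally, confirm the leader in an independent pair bearing the other marker. Then sequence it alongside the reference that shares its marker.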